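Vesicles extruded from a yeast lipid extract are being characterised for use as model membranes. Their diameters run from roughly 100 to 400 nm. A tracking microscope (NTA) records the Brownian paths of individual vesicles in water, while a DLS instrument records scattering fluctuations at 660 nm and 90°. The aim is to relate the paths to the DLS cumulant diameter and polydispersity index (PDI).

The usual approach reweights NTA counts by thin-shell intensity, which typically undershoots PDI by about 40% in relative variance and scarcely reconciles the means.

The scattering suggests why. A shell's amplitude scales with its area, so its intensity is w = d⁴[sin(qd/2)/(qd/2)]² = (4/q²)d²sin²(qd/2). Here the scattering vector q is about 0.018 nm⁻¹, so w crests near diameter d = 225 nm and disappears at 2π/q, about 350 nm. Both tails fade, and broad samples look uniform.

Work instead from what tracking samples, which is individual particles. Track t has probability ΣpᵢLₜᵢ, where pᵢ is the number fraction and Lₜᵢ is the likelihood of its mean squared displacement at diameter dᵢ. To maximise the overall likelihood, start with equal fractions and repeatedly replace pᵢ with the track average of pᵢLₜᵢ/ΣⱼpⱼLₜⱼ, until the displacement histogram's chi-squared shifts by under 1%.

Without reweighting, compare m = Σpᵢdᵢ with the cumulant diameter and Σpᵢ(dᵢ − m)²/m² with PDI. This last pairing is empirical and rests on phosphatidylcholine, so try both weightings across several yeast lipid preparations.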